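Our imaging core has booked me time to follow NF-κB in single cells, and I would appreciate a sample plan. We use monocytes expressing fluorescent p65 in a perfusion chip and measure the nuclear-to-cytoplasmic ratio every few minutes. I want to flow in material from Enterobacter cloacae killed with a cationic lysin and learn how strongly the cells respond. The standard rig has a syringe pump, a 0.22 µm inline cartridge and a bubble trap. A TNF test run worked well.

Take the cartridge out of the sample line. A 0.22 µm membrane can leave lysin-killed material with no detectable NF-κB activity, perhaps because the stimulants are held in aggregates with the enzyme. Soluble TNF passing through tells you nothing about those, and low-binding membranes would still sieve them. Support for this effect is limited and the mechanism is a hypothesis, so measure it on your rig.

1. Find a lysin exposure that leaves no colonies, and apply it to washed bacteria in endotoxin-free buffer.
2. Hold back some whole lysate. If the channels require supernatant, try 6,000 × g for five minutes and log it. This setting is untested and may remove activity too.
3. Use unfiltered material as your main stimulus. Filter one matched aliquot at 0.22 µm off the chip.
4. Culture 100 µL of every fraction on agar, with lysin neutralized, at least overnight at 37°C. Proceed only with zero colonies, meaning below about 10 CFU/mL. Otherwise, increase the exposure or lower the inoculum.
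5. Resuspend and dilute tenfold into medium containing antibiotics effective against your isolate. Perfuse this and further dilutions through sterile tubing, with three chambers each. If whole lysate clogs the chip, compare all fractions in imaging wells, adding 20 µL to 180 µL with about 50,000 cells.
6. Image buffer, lysin alone, TNF and untreated culture filtrate alongside, with a viability dye to catch toxicity. Sterility-checked sonicate, plus or minus lysin, helps expose masking.
7. Divide the mean peak nuclear ratio by its buffer counterpart to obtain a fold response. Estimate filtration loss as (unfiltered fold − filtered fold) / (unfiltered fold − 1), and assess the spin the same way. Translocation saturates, so use only doses where the response is roughly linear and the unfiltered sample clearly exceeds buffer.

Should either step weaken the response, your answer comes from the sample that skipped it. If persistent survivors make the cartridge unavoidable, state that you may be underestimating activation.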